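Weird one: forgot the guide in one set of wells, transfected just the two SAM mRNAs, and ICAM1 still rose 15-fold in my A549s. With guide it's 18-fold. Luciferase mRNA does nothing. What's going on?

Most likely excess MS2-p65-HSF1 is activating ICAM1 without a guide, especially if you mixed similar masses. ICAM1 is very sensitive to NF-κB and interferon, so the other candidate is dsRNA contamination, which A549s respond strongly to and your luciferase prep may lack. You can't yet tell whether the guide works.

Transfect each mRNA alone and both together at matched total RNA, then measure ICAM1, IFNB1 and IFIT1 at 6 and 24 hours. If the interferon genes rise, remake the offending mRNA with N1-methylpseudouridine and cellulose purification. If ICAM1 rises without them and tracks with MS2-p65-HSF1, try 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MS2-p65-HSF1 : guide). Your optimum may differ, so titrate that mRNA separately until a scrambled MS2 guide stays near baseline while yours still activates, or fall back on dCas9-VP64 with pooled guides.

Keep the no-guide wells as a standard control. If ICAM1 is just your positive control, fix the background, then swap to something noninflammatory, such as ASCL1.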